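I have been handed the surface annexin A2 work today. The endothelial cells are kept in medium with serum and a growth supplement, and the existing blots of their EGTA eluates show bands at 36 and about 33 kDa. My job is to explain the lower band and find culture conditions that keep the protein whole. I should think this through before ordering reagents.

My first thought is plasmin, since annexin A2 promotes its formation. But the lower band can come mainly from a chymotrypsin-like activity, probably carried in serum, even at 2%. The likely cut sites are only five residues apart, so two products can pass for one. If I block either enzyme, the other will keep cutting, and I could wrongly dismiss the one I blocked. I need both inhibitors together.

To follow newly displayed protein, I will strip cells with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. I will keep a separate unstripped set, because plasmin's share is easier to see after stripping.

Each set gets four treatments in the usual medium for 24 hours: nothing, 30 µM chymostatin, 0.66 µM α2-antiplasmin, and both. Inhibitors go in from the start, and the chymostatin must be fresh because it is short-lived in water.

Then I will elute with EGTA, resolve 30–36 kDa well, and probe with a C-terminal antibody, which still recognizes N-terminally clipped protein. Lysate of stripped cells will mark full length. I must read position and sharpness as well as intensity. A sharper band with α2-antiplasmin, or a slightly larger fragment and one near 31 kDa with chymostatin, would suggest that another protease remains active. Success means only very faint signal below 36 kDa.

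I will test the serum and supplement with a chromogenic chymotrypsin substrate, taking even low activity seriously. Because plasmin inhibition can increase release of membrane-bound annexin A2, I will also clear the medium at 2,000×g for 5 minutes, pellet membranes at 17,000×g for 30 minutes, and blot them.

The evidence is only qualitative blots from one line, with inferred cut sites and an unidentified enzyme. Plasmin may dominate in cells such as monocytes, so I will repeat the comparison whenever I change cells, serum lot or medium.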